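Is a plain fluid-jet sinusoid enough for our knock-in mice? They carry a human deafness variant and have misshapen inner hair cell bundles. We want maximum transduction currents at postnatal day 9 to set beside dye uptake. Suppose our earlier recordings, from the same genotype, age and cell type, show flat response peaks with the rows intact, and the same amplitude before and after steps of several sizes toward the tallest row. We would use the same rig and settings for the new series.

A malformed bundle can have more current to give than a sinusoid draws from it. That happens in immature Gipc3-knockout inner hair cells, where the apparent maximum resembles that of controls but rises after an excitatory offset step, probably because the sinusoid alone leaves some functional channels shut. It is why I would normally suggest placing a step between two matching bursts when bundles look abnormal.

On your description, though, you already have the answer that this would provide. The peaks flatten while the bundle is intact, and steps add nothing, in the very kind of cell you intend to record. Those are the two conditions under which the sinusoid alone is appropriate.

Record in the ordinary way. A workable arrangement is a jet tip of 10–15 µm, positioned 1–3 µm from the bundle, delivering three cycles at 40 Hz, although there is no reason to change settings that already serve you well. Increase the drive in each cell until the tops of the responses go flat, and stop there. Keep an eye on the stereocilia, because excessive drive can split the rows and reduce the current. Take several sweeps, average their response amplitudes, and use that as the cell's maximum. Handle the control animals identically.

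The usual quality rules still apply. If a bundle does split, drop the sweeps that follow. If an occasional cell never reaches flat peaks at a drive it tolerates, list its current as a lower bound and mark it that way on the plot against dye uptake.

You have no need for a second burst or a gain ratio in this series. Go ahead with the plain sinusoid, and compare those maxima with your dye measurements.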